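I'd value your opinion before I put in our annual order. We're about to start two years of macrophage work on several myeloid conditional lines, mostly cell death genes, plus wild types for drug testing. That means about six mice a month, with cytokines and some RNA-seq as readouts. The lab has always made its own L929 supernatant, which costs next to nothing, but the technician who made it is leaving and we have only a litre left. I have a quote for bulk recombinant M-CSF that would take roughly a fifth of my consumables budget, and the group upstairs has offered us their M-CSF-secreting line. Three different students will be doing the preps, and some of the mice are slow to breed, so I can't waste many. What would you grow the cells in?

I'd buy the recombinant M-CSF, all from one lot. With three students, scarce mice and RNA-seq, consistency is worth the money. L929 supernatant varies between batches and contains other factors that can shift cytokine and cell death responses, and you're losing the person who made it reliable.

Check the quantity before signing. At 25 ng/mL and about 100 mL of medium per mouse, 144 mice need 360 µg, so 500 µg should cover both years unless you plate all the marrow. Ask for low endotoxin and a sample to titrate at 10, 25 and 50 ng/mL on wild-type marrow. Store single-use aliquots with carrier at minus 80 °C, and reserve one serum lot too.

If your lines include Casp8 with LysM-Cre, budget 100 ng/mL (10 µg per mouse) for it and its controls. Breed it flox/flox, since flox/null may kill progenitors early and leave cells that escaped deletion. This combination may not work in every lab, so pilot it, checking yield and protein loss, before ordering extra.

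The upstairs line is the best fallback if the cost would squeeze out experiments, provided someone makes a large pooled batch, tests it for mycoplasma and titrates it. I'd stay with L929 only to finish an existing dataset. Otherwise, use your last litre for training.

Give everyone the same seven-day protocol, keep M-CSF present during assays, and have each student process knockouts alongside littermate controls so that operator doesn't get confused with genotype. Finally, freeze spare marrow from every precious mouse in 90% serum and 10% DMSO, comparing thawed only with thawed. That will stretch your slow breeders considerably.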